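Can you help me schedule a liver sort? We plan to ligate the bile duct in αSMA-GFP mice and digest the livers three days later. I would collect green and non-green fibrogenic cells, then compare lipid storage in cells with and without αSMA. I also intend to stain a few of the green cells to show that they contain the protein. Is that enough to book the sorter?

A reporter can mark the right cells while missing most of them. In one αSMA-GFP line, day-4 infarcted hearts yield green cells that mostly contain αSMA, yet about four in five αSMA-positive cells lack GFP. Agreement is close by day 10. For liver, treat it as unknown.

Co-stain an unsorted day-3 sample for αSMA and a fibroblast marker. Among fibroblasts, divide the double-positive (GFP and αSMA) count by all green cells for purity, and by all αSMA-positive cells for capture. Book day 3 if both are high, and otherwise try a later harvest.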